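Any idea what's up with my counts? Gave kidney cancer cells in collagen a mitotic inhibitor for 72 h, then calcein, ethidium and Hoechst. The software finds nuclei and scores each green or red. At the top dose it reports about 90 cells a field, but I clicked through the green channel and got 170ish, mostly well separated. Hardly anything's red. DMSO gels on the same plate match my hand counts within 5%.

My bet is that the software is dropping cells whose nuclei are altered or no longer visible. After 72 h of mitotic inhibition, some have condensed chromatin, others huge, lobed or fragmented nuclei, and filters that suit DMSO cells can reject both. Some drugs also leave cells with no Hoechst signal, without turning them red.

Overlay the nuclear masks on Hoechst and calcein, then inspect about 20 missed cells:

- If their nuclei are large or oddly shaped, raise the maximum area about fourfold and drop the roundness filter. Lower the minimum if condensed nuclei are being excluded.
- If Hoechst is faint, lower the threshold or use local thresholding, since bright mitotic chromatin can push an automatic cutoff up. Next time, try 5 µg/mL for 45 to 60 minutes.
- If there's no nucleus, check that both channels cover the same depth. Small green fragments may inflate your hand count, but keep cell-sized bodies. Their DNA may just be unstained, so fix and check with another DNA dye or lamin staining.

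Since your cells are well separated, the sturdier fix is to segment calcein bodies without requiring Hoechst inside, and add the ethidium-positive dead cells. That also counts multinucleated cells only once. Report the fractions with intact, fragmented and undetectable nuclei (the last should be near zero in DMSO). Check against hand counts at zero, middle and top doses, then rerun all your saved images with the same settings.

The current counts probably overstate cell loss. Little red is plausible, since arrested cells can stay alive for days, but green doesn't mean they can divide.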